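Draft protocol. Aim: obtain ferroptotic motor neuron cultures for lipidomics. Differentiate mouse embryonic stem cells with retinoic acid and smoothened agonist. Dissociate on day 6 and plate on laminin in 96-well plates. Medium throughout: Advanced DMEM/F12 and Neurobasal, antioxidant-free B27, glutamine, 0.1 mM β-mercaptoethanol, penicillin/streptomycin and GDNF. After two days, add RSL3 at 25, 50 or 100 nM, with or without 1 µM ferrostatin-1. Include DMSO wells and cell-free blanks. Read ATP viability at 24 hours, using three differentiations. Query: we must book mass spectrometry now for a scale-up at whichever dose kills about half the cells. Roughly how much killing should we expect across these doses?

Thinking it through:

RSL3 at 25 to 100 nM kills many sensitive cells, and motor neurons depend on GPX4, so a useful dose response initially seems plausible. That expectation depends heavily on the medium, though. Ordinary B27 would be an obvious obstacle because of its vitamin E, but you have removed that. GDNF chiefly restrains apoptosis, so I doubt it would block this death. ATP is an indirect readout, but the blanks and ferrostatin rescue should make it interpretable.

What gives me pause is the 0.1 mM β-mercaptoethanol present throughout. It reacts with cystine and delivers cysteine to cells independently of the usual cystine transporter. That is best known for defeating erastin, and since RSL3 acts downstream on GPX4, it is tempting to dismiss it. Yet these low doses may leave some GPX4 active, and a generous cysteine supply supports that remainder through glutathione. Cysteine also feeds persulfides, which can quench lipid radicals without GPX4. Some labs see protection from RSL3 with this thiol, though others do not. Your base medium adds selenium and an ascorbate source as well, so omitting the B27 antioxidants still leaves the cells considerably protected.

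I would therefore expect little killing as written, perhaps no more than a fifth of the cells even at 100 nM, with no dose reaching half. That figure is a judgment from mechanism. I am fairly confident about the direction of the shift and only moderately confident about its size. A flat curve would not show that these neurons are inherently resistant.

Do not book the scale-up on the assumption that one of these doses will work. Switch to medium without β-mercaptoethanol when you add RSL3, and first run one plate over a range extending to a few micromolar, keeping your DMSO and ferrostatin wells to show whether withdrawal itself causes death. If the booking cannot wait, choose a date after that plate reads out and leave the dose open.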